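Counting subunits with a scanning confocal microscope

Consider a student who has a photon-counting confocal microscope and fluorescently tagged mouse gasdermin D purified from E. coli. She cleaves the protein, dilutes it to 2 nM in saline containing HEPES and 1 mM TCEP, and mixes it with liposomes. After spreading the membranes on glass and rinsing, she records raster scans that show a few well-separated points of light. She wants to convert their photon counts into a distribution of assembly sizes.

Each point in such a scan is protein that reached a membrane and held on through the rinse. Uninserted protein can leave without a trace, so failed assembly need not produce a monomer peak. At this protein concentration, 1 mM TCEP can sharply reduce stable binding, as can DTT or 2-mercaptoethanol. Sizing the spots immediately would describe only the survivors, whatever detector recorded them.

The essential remedy is to repeat the incubation in neutral HEPES-buffered saline without reductant. For both the gasdermin and the caspase, divide the stock's reductant concentration by its dilution factor, then add the contributions. Exchange buffers where needed, since no harmless dose is known. There is no need to supply an oxidant.

Next, establish whether the cysteines are already modified. Even bacterially expressed protein can be S-acylated, chiefly at Cys192. Cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, capture the released thiols and immunoblot. A signal that weakens without hydroxylamine and in C192A supports acylation there. Reductants might remove this anchor or disturb thiol contacts, but neither mechanism is proven.

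Give 2 nM cleaved protein one hour with phosphatidylcholine liposomes carrying 1 mol% PI(4,5)P2, which supplies the necessary negative charge. Dilute crowded samples only afterward, and form the bilayer. Prepare uncleaved and 1 mM TCEP samples in parallel, expecting both to be sparser. Compare dilution-corrected counts per scanned area before anything else. Reports of reductant sensitivity vary between laboratories, and this comparison shows whether it applies to your material.

Finally, fit the photon counts with Gaussians at whole multiples of a monomeric standard's count, allowing for dark tags. Dimers and trimers should predominate. Report abundance and size separately, and use a leakage assay for any claim about permeabilization.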